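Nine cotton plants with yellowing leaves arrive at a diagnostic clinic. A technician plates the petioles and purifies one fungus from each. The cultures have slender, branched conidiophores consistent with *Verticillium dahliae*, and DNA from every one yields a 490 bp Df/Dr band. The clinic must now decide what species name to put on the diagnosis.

A band shows only that primers bound a certain distance apart. With Df/Dr, this can also happen in *Gibellulopsis nigrescens*. Because that fungus inhabits cotton and resembles *V. dahliae*, either species could explain every observation here. It follows that the diagnosis stays presumptive until something that differs between them is measured. Their ITS sequences differ, so sequence each culture with ITS1/ITS4 and build a tree with trusted references from both genera. Name those falling within *V. dahliae*, once a negative, properly controlled A1f/A1r test has excluded *V. longisporum*.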